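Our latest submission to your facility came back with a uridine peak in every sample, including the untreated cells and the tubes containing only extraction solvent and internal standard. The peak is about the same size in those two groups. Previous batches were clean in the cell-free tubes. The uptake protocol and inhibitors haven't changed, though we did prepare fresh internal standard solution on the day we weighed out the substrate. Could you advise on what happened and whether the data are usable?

The fresh internal standard was most likely contaminated with unlabelled uridine during weighing. Similar peaks with and without cells point to something added equally to every tube.

To confirm, submit solvent alone, solvent with the new internal standard, and solvent with an old or independently prepared one. If solvent alone is positive, we should check it and instrument carryover. Otherwise, remake the standard with clean tools, away from the substrate, and test it before use. If the peak persists, check the lot for unlabelled uridine.

The data may be usable. If the blank's uridine to internal standard ratio is consistent, subtract it, provided calibration hasn't already accounted for it. Samples several times above the blank should be reliable, but repeat those near it, since re-injecting won't remove the contamination.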